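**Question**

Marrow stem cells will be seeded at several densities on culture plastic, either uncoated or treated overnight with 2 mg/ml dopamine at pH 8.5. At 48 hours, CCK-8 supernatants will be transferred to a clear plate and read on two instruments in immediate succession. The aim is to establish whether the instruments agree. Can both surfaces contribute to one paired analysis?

**Model answer**

Pooling surfaces can mislead when they change how many cells accumulate. Polydopamine can boost early attachment yet slow division through contact, leaving fewer, normally active cells and a lower signal over 24–72 hours. The cause is unknown and laboratories differ, so any claim about growth would need checking with a time course and cell counts.

Here, however, both instruments measure the same liquid. Whatever the coating does to cell number enters both readings equally and cannot create disagreement.

Include all wells. Plot each pair's difference against its mean, and report the bias and limits of agreement as usual.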